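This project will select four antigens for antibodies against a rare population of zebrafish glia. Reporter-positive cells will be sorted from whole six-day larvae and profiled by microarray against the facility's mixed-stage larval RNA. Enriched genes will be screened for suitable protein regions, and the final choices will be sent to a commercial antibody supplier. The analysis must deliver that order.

Ordering against the four highest hits could produce antibodies to pancreas. Its enzymes can outrank real markers in accessory-cell sorts from whole larvae, leaving those markers around rank 100 or lower, and we will check whether our glial line behaves similarly.

Before profiling, transgenic fish and reporter-negative siblings will pass through the same gate. Elastase 2 and a known glial transcript will be measured by qPCR in each collection, whole six-day larvae and the facility RNA.

If elastase is enriched against neither reference, we will proceed without dissection, using six-day RNA as an inexpensive precaution. If it is enriched against the facility RNA alone, that substitution becomes essential. If it is enriched against both, we will test a tighter gate when siblings give events, and removal of the viscera otherwise. Acceptance will require lower elastase with the glial signal retained.

We will annotate hits by tissue, flag blocks from unrelated organs and consider at least 150 genes. Antigens will be ordered only for candidates seen in the glia by whole-mount in situ hybridization.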